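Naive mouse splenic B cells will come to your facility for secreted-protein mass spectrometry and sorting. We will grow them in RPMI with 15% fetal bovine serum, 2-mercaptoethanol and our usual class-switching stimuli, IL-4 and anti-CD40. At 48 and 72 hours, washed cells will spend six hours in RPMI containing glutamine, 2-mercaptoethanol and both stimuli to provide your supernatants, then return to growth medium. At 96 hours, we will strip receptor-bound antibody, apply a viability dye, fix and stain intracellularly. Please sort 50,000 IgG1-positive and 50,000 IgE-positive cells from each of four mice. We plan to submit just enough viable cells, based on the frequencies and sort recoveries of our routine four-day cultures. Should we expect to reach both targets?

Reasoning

IgE-positive cells are normally much rarer than IgG1-positive cells under IL-4 and anti-CD40, so they will set the number you need to submit. One concern is false positives from secreted IgE held on CD23, but stripping bound antibody before intracellular staining deals with that. Dead cells also bind antibodies nonspecifically, and applying the viability dye before fixation lets us exclude them. Losses during staining and sorting should already be reflected in your routine recoveries.

The routine frequencies are harder to carry over. The collection medium, as listed, has no serum, which makes sense because bovine proteins would swamp the mass spectrometry. These cells will therefore undergo two rounds of washing and twelve hours without serum during their fastest proliferation. Glutamine, 2-mercaptoethanol and the stimuli will help sustain them, but do not replace serum lipids, transferrin and albumin. Counting viable cells at submission would compensate for any extra deaths, provided enough remain, but would not reveal a change in the proportion that switched.

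That proportion depends on division number, and IgE generally appears after more divisions than IgG1. Activated B cells can divide roughly every eight to twelve hours, so the interruptions could cost part or all of a division by 96 hours. Since IgE cells come mainly from the most divided cells, even a modest delay could thin them disproportionately. If, for illustration, their frequency fell from 5% to 3%, a submission sized for 50,000 would yield 30,000. With just enough cells, there is no margin for any decline in any of the four mice.

I would not count on reaching both targets. I think an IgE shortfall is more likely than not, although its size is uncertain, while IgG1 is much safer. Run a pilot with both serum-free intervals and the full staining and sorting procedure, then size the cultures from its IgE yield with roughly a twofold surplus to cover variation between mice.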